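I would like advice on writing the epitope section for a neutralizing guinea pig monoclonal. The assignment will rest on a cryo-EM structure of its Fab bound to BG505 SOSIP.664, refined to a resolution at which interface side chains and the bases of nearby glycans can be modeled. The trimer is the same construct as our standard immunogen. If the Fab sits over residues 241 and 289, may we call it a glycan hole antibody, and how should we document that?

Yes, you may. Hole assignments go wrong when they are inferred from lost neutralization of P291S, the virus with a glycan added at 289. Some guinea pig antibodies that bind the adjacent C3/V4 region lose activity against it too, so that experiment needs other mutants to interpret it. Your evidence will be the contacts themselves, seen on a trimer whose hole is open. Ordinary structural analysis is therefore sufficient.

1. Inspect the local resolution and density at the interface. The overall resolution can be dominated by the trimer core, whereas your claim depends on the antibody loops and the surface beneath them.

2. Build and refine the Fab variable domains and the contacted Env surface. Model sugars only as far as the density supports them, then check geometry and the fit of model to map.

3. Number Env by the HXB2 convention, so that positions 241 and 289 mean the same thing to you and your readers.

4. List Env residues with a non-hydrogen atom within about 4 Å of the Fab. Calculate the buried surface with a program such as PISA, reporting protein and glycan contributions separately.

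5. Color that footprint on the trimer, and mark 241, 289 and the surrounding glycans. Show whether the contacts center on the protein surface exposed by the two missing glycans, and describe any contacts at the rim.

6. Superimpose available structures of hole antibodies to compare footprints and approach angles. Deposit your map and coordinates, and include a figure of the interface density.

If the footprint centers on that exposed patch, state that the antibody binds the 241/289 glycan hole and submit the section on the strength of the structure.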